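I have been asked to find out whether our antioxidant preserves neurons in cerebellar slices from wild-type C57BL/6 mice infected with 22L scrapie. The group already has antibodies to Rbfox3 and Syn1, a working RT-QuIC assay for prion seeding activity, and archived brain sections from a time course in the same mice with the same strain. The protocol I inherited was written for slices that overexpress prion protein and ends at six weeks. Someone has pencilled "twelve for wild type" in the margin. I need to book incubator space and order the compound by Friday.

First I must find when the living mice lose cerebellar neurons, and put my main harvest after that date. The archived sections should tell me. Wild-type slices can follow roughly the animal's timetable, with damage trailing prion accumulation by months, so doubling six weeks could leave my antioxidant nothing to prevent. With RML in CD1 slices, expect a plateau around week 11 but detectable loss only from about week 20. That timing rests on thin evidence and does not transfer to 22L. Even my archive gives only a starting estimate, which I will check in a pilot.

The rest follows from that date.

1. I will harvest every 28 days, putting most replicates at the two harvests that fall at and after the expected onset of loss. The later one is my primary comparison. Each needs treated infected slices, untreated infected slices and age-matched mocks.

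2. I will provisionally book 24 weeks, which good cultures can survive. Three 1 mL changes a week make 72 mL of dosed medium per insert, plus overage. I also want a backup batch, since poor cultures can die midway.

3. I will fit log10 seeding activity in untreated infected slices to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. The curve reaches 95% of M at h + ln(19)/k. I will cross-check against protease-resistant prion protein, because the measures can diverge late. Allowing nine to ten further weeks for damage is only a placeholder for this strain.

4. I will measure Rbfox3 and Syn1 stained area in confocal projections of the granule layer, averaging three fields per slice. I won't wait for gliosis as a cue, since culturing may already activate glia.

5. Before judging protection, I will confirm that untreated infected slices have lost signal relative to mocks. If they haven't, I will write "inconclusive".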